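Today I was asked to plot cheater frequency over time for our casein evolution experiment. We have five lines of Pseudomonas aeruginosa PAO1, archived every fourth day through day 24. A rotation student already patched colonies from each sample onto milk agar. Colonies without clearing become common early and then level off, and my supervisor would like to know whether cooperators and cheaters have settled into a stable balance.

Can I believe that plateau? Milk would not reveal a later wave of rpoS mutants. They clear it normally, yet depend on others for the extracellular aminopeptidase needed to finish digesting casein. With as many as one cell in four potentially hidden, a flat curve could really be climbing.

So I need to rescore each time point at 37°C, adding adenosine plates for LasR function and, crucially, ammonium-free M9 plates containing 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate. I will read the latter at 24 hours against ancestral, lasR and rpoS strains. Clearing colonies that grow barely or not at all join the provisional cheaters.

The remaining "cooperators" deserve scrutiny too, since partial mutants can slip through. Some will go into the liquid version at OD600 0.05 for 18 hours, where wild type should reach about 1.3 and nulls stay under 0.1.

The screen is not widely validated. Before plotting, I will sequence rpoS across classes and confirm that suspects grow badly alone on casein but outgrow a cooperator with the same psdR background when rare.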